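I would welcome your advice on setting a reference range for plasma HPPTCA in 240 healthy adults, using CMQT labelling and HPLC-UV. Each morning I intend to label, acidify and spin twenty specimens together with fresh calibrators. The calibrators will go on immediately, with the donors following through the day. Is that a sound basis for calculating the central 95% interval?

Your calibrators go on immediately, when their HPPTCA peaks are still small. These peaks grow for about five hours after acidification, although cysteine scarcely shifts, so later donors would read high and distort your reference limits.

After adding CMQT and then acid, leave all donor and calibrator tubes at room temperature for five hours before spinning and injecting. The response then stays constant for at least 48 hours, which easily covers each day's queue. Write that wait into the protocol and derive your interval from batches prepared this way.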